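When part of a concentrated red cell suspension is replaced with its own sonicated lysate, spun clear of debris, near-infrared photoacoustic amplitude falls almost linearly. Apparent total hemoglobin drops roughly one for one, by about a third at 30% lysate, while estimated oxygen saturation changes little. Because lysis only releases hemoglobin, one expects a constant signal, but the reading instead tracks the intact cells.

One untested explanation is that lysis reduces scattering and shortens light paths. Alternatively, spinning may remove hemoglobin with the debris, so the lysate simply dilutes the sample. Amplitude also changes during osmotic lysis, with nothing removed, so dilution may not explain everything. Do not assume the one-for-one rule holds in real hemolysis, where it could underestimate lysis.

For spun-lysate mixtures, measure at 700 and 905 nm. Normalize amplitudes to fluence and gain, then solve the two-wavelength absorption equations for apparent total hemoglobin, T. Estimate the lysed fraction as 1 − T/T0, where T0 comes from an unlysed portion of the same suspension. Without that baseline, lysis looks like low hematocrit. This estimate has not been compared with a standard hemolysis assay. It often misses a few percent lysate and can be about ten points off at higher fractions.

Before measuring hemolysed blood photoacoustically, freeze-thaw part of a suspension, confirm lysis by microscopy and discard nothing. Mix it 30:70 with intact suspension and compare amplitude with the unlysed control in three preparations, matching oxygenation, temperature, stirring and geometry. Confirm equal hemoglobin with an assay that lyses all cells. Include a 30:70 saline dilution, which must clearly lower the signal. If the lysate also lowers it, recalibrate, though this does not prove scattering. If only saline does, keep your hemoglobin calibration up to 30% lysis.

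The drop with spun lysate is established in vitro for human cells in saline or plasma, at 50% starting hematocrit, about 70% saturation and up to 30% lysate, with 5 MHz detection. The usual approach remains right for intact samples with an intact calibrator, for following large saturation changes in mildly lysed blood, and for hemoglobin assays that lyse every cell first.

If your signal falls despite equal hemoglobin, stop reading it as total hemoglobin. First try calibrating lysis with unspun standards, and validate that curve against a free-hemoglobin assay in hemolysed samples. If the signal holds steady, measure lysis from free hemoglobin in the supernatant.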